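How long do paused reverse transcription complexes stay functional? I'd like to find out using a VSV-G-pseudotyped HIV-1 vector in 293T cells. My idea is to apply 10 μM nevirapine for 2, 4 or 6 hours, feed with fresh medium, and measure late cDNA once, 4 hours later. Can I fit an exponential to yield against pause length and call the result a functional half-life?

Your 4-hour pause at 10 μM stands out, because synthesis stays suppressed after that treatment even in fresh medium. One endpoint can't distinguish dead complexes from ones still blocked.

For each pause, measure late cDNA by qPCR 0, 2 and 4 hours after removal, comparing one feed with several washes, plus never-treated and always-treated controls. Decay may lower yield, so judge recovery by when copies start increasing. Washing isn't guaranteed to help. Fit a half-life only where the restart is prompt, and otherwise try shorter pauses and check again.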